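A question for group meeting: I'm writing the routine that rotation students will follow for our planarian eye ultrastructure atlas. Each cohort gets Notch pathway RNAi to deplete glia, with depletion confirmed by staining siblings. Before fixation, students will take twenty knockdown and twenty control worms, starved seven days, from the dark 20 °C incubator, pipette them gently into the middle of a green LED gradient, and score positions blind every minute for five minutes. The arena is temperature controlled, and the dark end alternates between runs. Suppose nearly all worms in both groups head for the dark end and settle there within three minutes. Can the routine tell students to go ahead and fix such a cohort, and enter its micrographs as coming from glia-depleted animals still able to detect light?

The label claims only that these animals can still detect light, so I need to know whether worms unable to do so could give this result. A thermal gradient could steer them, but the arena is temperature controlled. A tilt, odor or preferred wall would not follow the dark end as it alternates. Pipetting can set worms moving but should not direct nearly all of them toward darkness, and blind scoring takes care of expectation.

This assay ordinarily assumes animals with normal movement, and Notch knockdown could disturb more than glia. That would complicate a failure to reach the dark end, but these worms get there. Could they be doing it without their eyes? Planarians do have extraocular light responses, but those are driven mainly by near ultraviolet light, while avoidance of green depends on the eyes. A green LED therefore suits an eye atlas.

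I also wonder whether the task is too easy. With nearly everyone arriving by three minutes, scoring once a minute could miss reduced sensitivity or slower orientation. That would undermine a claim of normal vision, but the label makes no such claim.

Then there is the link between what is tested and what is fixed. Depletion is confirmed in siblings, which is reasonable for a cohort given the same RNAi when staining and electron microscopy need different preparations. A few worms escaping knockdown could not explain nearly all twenty responding. Light exposure can alter photoreceptor membranes, but five minutes in a behavioral gradient is mild, and the controls receive it too.

I'm confident the routine can stand as written. Students should fix such a cohort and enter its micrographs as coming from glia-depleted animals still able to detect light.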